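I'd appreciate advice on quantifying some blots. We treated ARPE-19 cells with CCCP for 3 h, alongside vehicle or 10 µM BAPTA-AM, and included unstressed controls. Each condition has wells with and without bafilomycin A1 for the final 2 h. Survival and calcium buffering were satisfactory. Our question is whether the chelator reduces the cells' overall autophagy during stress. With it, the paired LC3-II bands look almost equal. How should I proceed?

LC3-II bands reflect a balance between production on autophagic membranes and destruction in lysosomes. Bafilomycin stops the destruction, so the extra signal estimates what would have been degraded during those two hours.

Losing that increment causes trouble when someone uses BAPTA-AM to argue that mitophagy has its own calcium requirement. A general stall also preserves mitochondria, so they need a dose that spares flux. You are asking about overall autophagy, however, and reduced flux is the very outcome you set out to measure. Go ahead with your 10 µM samples.

Quantify unsaturated LC3-II bands and normalize them to total protein. Within each pair, subtract the value without bafilomycin from the value with it. Compare these differences between chelator and vehicle across independent experiments, reporting effect sizes and confidence intervals. Do the same for unstressed cells to see whether basal turnover also changes.

A consistently smaller increment supports saying that BAPTA-AM reduces autophagic flux under your conditions. Attributing that effect to calcium itself would take independent support, since chelators can have other targets.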